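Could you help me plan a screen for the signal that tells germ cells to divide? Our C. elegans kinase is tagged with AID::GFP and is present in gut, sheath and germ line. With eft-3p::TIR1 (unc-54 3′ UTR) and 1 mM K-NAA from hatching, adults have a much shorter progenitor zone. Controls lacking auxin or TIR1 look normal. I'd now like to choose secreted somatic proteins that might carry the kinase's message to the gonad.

First establish that there is a message to carry. This nominally somatic driver can strongly deplete germline protein, so the kinase may simply act inside germ cells. Your controls would look the same either way. The evidence comes from one target under prolonged treatment, and labs differ, so check yours.

1. Cross in an independent germline marker. At your dose, duration and stage, average GFP over three distal regions in the gonad's middle plane.
2. Calculate the fraction remaining as (test − background)/(reference − background). Background animals carry driver and marker but no tag. Reference animals are tagged but lack TIR1.
3. Score progenitor zones with sun-1p::TIR1 (germ line), ges-1p::TIR1 (intestine) and lim-7p::TIR1 (sheath). Measure germline GFP for every driver, including without auxin, since some degradation can occur untreated.
4. Compare germline-restricted with whole-animal RNAi.

If a somatic driver shortens the zone while germline kinase is preserved, begin your screen with that tissue's secreted proteins. If only germline depletion reproduces the defect, look for substrates within germ cells instead.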